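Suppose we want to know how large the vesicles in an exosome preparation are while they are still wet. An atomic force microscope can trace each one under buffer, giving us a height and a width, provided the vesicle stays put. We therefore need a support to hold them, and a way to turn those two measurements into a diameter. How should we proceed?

Choose the support first, because arithmetic will not rescue that choice. You might trust EDC/NHS-activated carboxyl/methyl gold, reasoning that a flattened vesicle keeps its volume. Yet certain exosomes stand taller and attach more abundantly on poly-L-lysine/glutaraldehyde mica, and their volume-derived diameter on gold is only around half as large. Electron microscopy agrees better with the mica. So we will coat fresh mica with 0.01% poly-L-lysine followed by 0.2% glutaraldehyde, attach the vesicles, scan under PBS, and take the cube root of height times the square of tip-corrected half-height width.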